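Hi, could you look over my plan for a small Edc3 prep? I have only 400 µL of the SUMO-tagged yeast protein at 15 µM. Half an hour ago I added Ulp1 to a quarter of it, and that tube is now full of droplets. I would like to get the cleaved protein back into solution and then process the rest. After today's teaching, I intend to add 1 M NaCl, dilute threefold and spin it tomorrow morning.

Start now, because those droplets will take more arginine to dissolve tomorrow. Edc3 condensates resist salt and glycerol and form below 1 µM, so your spin would probably pellet the protein. Split the digest, keeping protein concentrations equal, and add pH-adjusted arginine to 0, 50, 100, 250, 500 or 750 mM. Inspect, spin and compare equal supernatant and unspun volumes on a gel. Pick the lowest dose recovering nearly everything. Once you know Ulp1 works in it, cleave the remainder in that dose and keep it in subsequent buffers. Check oligomer mass before trusting the stock.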